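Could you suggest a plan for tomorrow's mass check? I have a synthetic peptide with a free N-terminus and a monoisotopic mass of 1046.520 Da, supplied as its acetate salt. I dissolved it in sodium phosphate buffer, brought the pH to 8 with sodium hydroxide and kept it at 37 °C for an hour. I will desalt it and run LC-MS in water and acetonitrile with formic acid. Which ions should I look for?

Look for the unmodified peptide at m/z 1047.527 and 524.267, the singly and doubly protonated ions. Raising the pH calls for extra care when the base is trimethylamine, triethylamine or tripropylamine, because their aldehyde impurities can add 12, 26 or 40 Da to the N-terminus. You used sodium hydroxide, and nothing else in your preparation is a trialkylamine, so there is no reason to add a scavenger or predict those adducts. Desalt thoroughly to limit sodium adducts, inject a blank followed by the sample, and confirm identity from accurate mass and fragments.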